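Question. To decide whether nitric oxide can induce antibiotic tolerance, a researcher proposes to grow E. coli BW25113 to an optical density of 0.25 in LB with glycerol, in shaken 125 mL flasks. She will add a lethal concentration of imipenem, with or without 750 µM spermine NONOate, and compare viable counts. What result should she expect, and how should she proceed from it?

Model answer. Her cells will want for nothing, and a handicap can pass unnoticed when there is slack to take it up. Zebrafish larvae with steroid-induced wasting show few torn fibres until heat sets them swimming, probably because only then is the muscle loaded.

Nitric oxide handicaps respiration, but broth probably supplies other means of maintaining the proton motive force on which killing depends. She should expect heavy killing in both flasks, inviting the false conclusion that nitric oxide cannot protect.

This tolerance is strongly medium-dependent. Before calling the result negative, she should apply the identical dose to exponential cells grown in minimal salts with 0.4% glucose, where most can survive. She should include the uncoupler CCCP, at around 50 µM, as a positive control, and use DiSC3(5) at 15 minutes to test whether greater protection accompanies greater depolarization.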